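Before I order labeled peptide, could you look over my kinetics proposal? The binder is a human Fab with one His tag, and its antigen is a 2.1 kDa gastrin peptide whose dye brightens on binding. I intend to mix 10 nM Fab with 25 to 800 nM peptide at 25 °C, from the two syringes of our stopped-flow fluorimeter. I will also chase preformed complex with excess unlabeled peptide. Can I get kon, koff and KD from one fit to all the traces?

Yes, fit the complete traces globally to a 1:1 model, sharing kon and koff across every concentration and the chase.

A singly His-tagged Fab and a small peptide would call for different handling in surface plasmon resonance on an anti-His chip. There, some pairs give a signal that turns downward during association at high antigen concentrations, so the curves are trimmed and the phases fitted separately. The candidate causes are Fab leaving the chip and antigen collecting on the reference surface. Your partners meet in solution and are read by fluorescence, so you have neither a capture layer to lose nor a reference surface to subtract.

Average the replicate shots at each concentration. Fit them with d[complex]/dt = kon × [free Fab] × [free peptide] − koff × [complex], treating fluorescence as the free-peptide background plus a term proportional to labeled complex. In the chase, excess unlabeled peptide prevents rebinding, so the decay reports koff. Include the full length of every trace through 800 nM, and report KD = koff/kon from that fit.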